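A microbiologist would naturally assume that sonication which breaks up a control biofilm will break up a treated one. Yet I read that xylitol can toughen dental biofilms so that clumps survive. Each should form one colony, making the treatment look deadlier than it is.

Purified gene delivery vectors also defy expectation, clustering in ordinary buffer until light scattering reports several times their real diameter. Enough serum disperses them. In both fields, sample conditions decide whether one object is one unit.

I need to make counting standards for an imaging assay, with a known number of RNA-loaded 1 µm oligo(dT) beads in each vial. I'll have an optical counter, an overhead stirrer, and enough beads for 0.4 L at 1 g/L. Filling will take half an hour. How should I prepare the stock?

I too would be counting objects and calling them units. A bead cluster, like a bacterial clump or vector aggregate, would score once, so my vials would hold more beads than their labels claimed.

I'd have picked water to maximize repulsion, but these loaded beads reach 3–6 µm in it within minutes, even when stirred. They stay close to 1.1 µm in Tris with 0.5 M LiCl and 1% SDS, probably protected by the detergent. I'll use that, sonicate for one minute at about 50 kW/m³, confirm singles by microscopy, and check size every five minutes during filling.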